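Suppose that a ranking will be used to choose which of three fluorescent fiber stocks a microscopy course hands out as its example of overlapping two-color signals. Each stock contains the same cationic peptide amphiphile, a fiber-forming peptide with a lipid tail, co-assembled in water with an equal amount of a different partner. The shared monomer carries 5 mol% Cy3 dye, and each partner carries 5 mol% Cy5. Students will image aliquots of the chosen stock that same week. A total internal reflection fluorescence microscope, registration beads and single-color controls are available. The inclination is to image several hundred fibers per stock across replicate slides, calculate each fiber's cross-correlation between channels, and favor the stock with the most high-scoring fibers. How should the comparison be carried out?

What the students need is a stock whose fibers visibly appear in both channels. A fiber roughly 10 nm wide is blurred to about 250 nm, so two differently colored fibers bundled together could score like one mixed fiber. That would undermine a claim about molecular mixing, but either arrangement gives overlapping signals, so it does not harm this choice.

Next I wonder whether the labeling is adequate. At roughly ten molecules per nanometer, a resolved length contains about 2,500 molecules, including some sixty of each dye. That should be bright, with random labeling fluctuations of only about thirteen percent. An evenly mixed fiber could thus show little correlated variation along its centerline, but an ordinary image correlation around the fiber includes the much larger contrast with the background, which both channels share.

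Those dyes would sit several nanometers apart, close to the roughly 5 nm distance for efficient transfer from Cy3 to Cy5. Some Cy3 dimming is therefore likely. However, correlation is insensitive to a uniform change in brightness, and even losing half the emission should leave plenty. If a stock became too dim to score well, it would also make a poor teaching example. A channel offset of 100 nm could lower scores appreciably, and bleed-through could raise them, but the beads and single-color controls cover both.

Sampling looks sufficient too. With 300 fibers, the high-scoring share has a standard error of at most three percentage points, somewhat more with variation between slides. Stocks too close to separate would serve about equally well. The partners may affect which fibers stick to glass, but students will see the surface-bound population from these same stocks within days.

I am fairly sure the proposed comparison will pick a suitable stock. Image them under matched settings, apply the bead registration and single-color corrections, calculate each fiber's cross-correlation, and hand out the one with the largest share of fibers above a common threshold across its replicate slides.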